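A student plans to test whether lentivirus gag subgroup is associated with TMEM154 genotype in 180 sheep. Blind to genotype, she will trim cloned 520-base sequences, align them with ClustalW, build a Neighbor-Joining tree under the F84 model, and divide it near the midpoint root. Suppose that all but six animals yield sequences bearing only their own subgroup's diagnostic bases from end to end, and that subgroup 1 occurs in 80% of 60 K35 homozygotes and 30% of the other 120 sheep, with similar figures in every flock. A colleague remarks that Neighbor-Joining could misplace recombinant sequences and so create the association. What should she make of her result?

Let's put the counts on the board: subgroup 1 occurs in 48 of 60 K35 homozygotes and 36 of 120 others. What else could each step do to these sequences? PCR can join templates into chimeras, cloning preserves them, and trimming can remove informative sites. ClustalW can misplace gaps, F84 reduces a mosaic to overall distances, and Neighbor-Joining forces it onto one branch. So our colleague's mechanism exists.

However, 174 animals carry only their own subgroup's diagnostic bases throughout, leaving six candidates. Those bases also support the division independently of the midpoint root. If all six were homozygotes wrongly called subgroup 1, correcting them would give 70% against 30%. If all were other sheep wrongly excluded from subgroup 1, we would have 80% against 35%. Erasing the gap takes at least 30 errors, all in the convenient direction. Flock structure cannot readily explain it either, since the pattern recurs in every flock.

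She should accept the association, with an odds ratio of about nine, and show that it holds without the six animals. Among these infected sheep, K35 homozygotes are much more likely to carry subgroup 1 at this gag segment.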